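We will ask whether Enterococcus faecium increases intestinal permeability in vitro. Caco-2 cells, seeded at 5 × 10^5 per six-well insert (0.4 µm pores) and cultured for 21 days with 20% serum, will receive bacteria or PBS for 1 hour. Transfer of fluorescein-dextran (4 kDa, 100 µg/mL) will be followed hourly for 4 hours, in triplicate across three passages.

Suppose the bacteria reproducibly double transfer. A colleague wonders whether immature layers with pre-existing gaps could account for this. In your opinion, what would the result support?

If a reproducible doubling turned out to be misleading, the cause would have to be something the PBS inserts don't share, so that is where I would look. Your colleague's gaps are possible in principle, but twenty-one days from that seeding density normally gives a confluent, differentiated Caco-2 barrier. Any remaining gaps would also occur in both groups, adding background leak and tending to shrink the ratio. To produce your result, the leakier inserts would have to land in the bacterial group in all three passages, which is unlikely. A resistance reading before treatment would document that they started alike.

The step the PBS control cannot see is what the bacteria do to the medium. Enterococci ferment glucose to lactic acid, and any left after the exposure can keep growing during sampling. Acid might then affect either the dye or the cells. Fluorescein dims as pH falls, however, so acid reaching the receiving chamber would hide transfer, and the 0.4 µm pores should keep the bacteria themselves out of that chamber. Injuring the cells would take a substantial, sustained pH drop. That is possible with a heavy inoculum left in place, but much less likely after one hour in buffered medium followed by removal. Even then the leak would be real, and only its explanation would change. Checking apical pH and cell viability at the end would help you describe it.

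I would take the result as support that E. faecium exposure increases the permeability of Caco-2 monolayers to 4 kDa dextran under these conditions, most likely by a route between the cells. Pre-existing gaps are a poor explanation. Compare the slopes over the four hours and report the doubling as a barrier effect, leaving open whether it reflects tight-junction regulation or cell injury, and whether it occurs in the intact gut.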